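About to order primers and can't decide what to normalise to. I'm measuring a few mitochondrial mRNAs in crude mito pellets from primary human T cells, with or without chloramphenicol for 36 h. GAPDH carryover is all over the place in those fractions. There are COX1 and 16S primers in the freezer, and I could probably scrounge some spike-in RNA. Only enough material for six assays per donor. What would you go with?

I'd normalise to mtDNA from the same pellet, with a spike-in to correct for RNA extraction and RT. The mtDNA tracks how much mitochondrial material you recovered, which a spike-in cannot do. Chloramphenicol can change both mitochondrial mRNA and rRNA levels, so neither COX1 RNA nor 16S is a safe reference untested. COX1 mRNA may fall, rise or hold steady when translation is inhibited, and results differ between labs, so check it as a target in your cells.

Start with equal viable cell numbers, resuspend each pellet thoroughly and set aside 10 to 20% for DNA. Lyse the rest in a buffer master mix containing the spike, aiming for a Ct around 20. Treat the RNA with DNase, use random hexamers and run no-RT controls, since these genes have no introns to span.

I'd divide the six assays like this:

- Four go to your mRNAs, including COX1 if it interests you.
- One measures the spike, so order primers for it.
- One measures mtDNA, using your existing COX1 primers on the DNA aliquot.

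Correct each mRNA for spike recovery, then divide by mtDNA and compare within donors.

The result is RNA per genome, so check once in spare whole cells that treatment leaves mtDNA per cell unchanged, especially if the cells are activated. If it shifts, report spike-corrected RNA per input cell and accept more fractionation noise. If you can't get a spike, use 16S, provided a pilot shows it holds steady against mtDNA.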